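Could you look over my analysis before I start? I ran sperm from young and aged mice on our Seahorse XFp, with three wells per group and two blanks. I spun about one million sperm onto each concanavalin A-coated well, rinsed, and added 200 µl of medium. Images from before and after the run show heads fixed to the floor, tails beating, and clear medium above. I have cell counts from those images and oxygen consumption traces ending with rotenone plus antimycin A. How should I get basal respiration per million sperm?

You can normalize to the cells counted in each well, as for any adherent culture.

That calculation goes wrong when sperm swim throughout the medium. The XFp reads a temporary 2 µl chamber, which holds only 1% of an evenly mixed 200 µl suspension. Such runs need about eight million sperm per well, with rates divided by the number inside the chamber.

Your sperm, however, were bound to concanavalin A, and your images show that they stayed there. They were on the floor, where the chamber forms, so applying a volume correction would inflate your rates about 100-fold.

1. Check the blank correction and confirm that oxygen recovers between readings.
2. Average the stable baseline cycles for each well.
3. Subtract the rate remaining after rotenone plus antimycin A.
4. Scale your image counts to the area of the well floor, since rinsing may have removed some of the original load.
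5. Divide the corrected rate by that number, expressed in millions.

Then compare the ages, treating each mouse as the biological replicate.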